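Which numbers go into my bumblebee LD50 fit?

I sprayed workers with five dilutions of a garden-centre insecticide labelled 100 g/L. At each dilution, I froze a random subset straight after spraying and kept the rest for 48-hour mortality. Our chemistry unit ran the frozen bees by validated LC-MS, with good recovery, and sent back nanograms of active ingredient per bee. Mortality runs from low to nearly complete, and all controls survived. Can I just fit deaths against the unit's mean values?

Accepted answer: Yes, those are the right numbers to use.

Shop-bought products cause trouble when the dose is calculated from the strength printed on the bottle. The real content may be higher or lower, which moves all the doses, and hence the LD50, by a common factor. In that situation you would have the product and spray solutions analysed, then multiply measured concentration by measured deposit.

Your doses come from residues on bees frozen straight after treatment, so the printed 100 g/L plays no part in them. Whatever the bottle's strength, it is already reflected in the nanograms the chemists found. An assay of the bottle would leave your estimate unchanged.

Go ahead with a standard binomial model, using a probit or logit link, of dead and surviving bees against the natural log of mean ng/bee. Leave the zero-dose controls out of that fit and report their survival separately. With intercept a and slope b, the LD50 is exp(−a/b). Check the fit, give a confidence interval and state that doses were measured as initial residues.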